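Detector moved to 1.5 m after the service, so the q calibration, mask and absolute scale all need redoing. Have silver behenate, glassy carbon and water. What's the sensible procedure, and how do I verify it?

Do geometry first, then the mask, then absolute scale, since each depends on the last. Assuming X-rays, put silver behenate exactly at the sample position and fit beam centre, distance and tilt with wavelength and pixel size fixed. Its spacing is 58.38 Å, putting the first ring at 0.1076 Å⁻¹. Use higher orders if they reach the detector.

Build a fresh mask from a shutter-closed exposure for hot pixels and a glassy carbon image for dead pixels, gaps and shadows. Add a few pixels around the beamstop, and check an empty-beam image for streaks.

Measure glassy carbon and the empty beam, normalise for incident flux, time and transmission, subtract, and divide by thickness. Fit one scale factor to the reference curve over its certified range.

Keep water as the independent check. After subtracting the same capillary empty and dividing by its inner path length, expect a flat 0.0163 cm⁻¹ or so at 20 °C, within 5 to 10%. A constant discrepancy suggests thickness or transmission errors, while a low-q upturn suggests background or masking.

Finally, integrate the behenate in sectors. Peak positions should agree within about 0.5%, and opposite sectors disagreeing means the centre is off. Make sure automatic reduction loads the new files.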